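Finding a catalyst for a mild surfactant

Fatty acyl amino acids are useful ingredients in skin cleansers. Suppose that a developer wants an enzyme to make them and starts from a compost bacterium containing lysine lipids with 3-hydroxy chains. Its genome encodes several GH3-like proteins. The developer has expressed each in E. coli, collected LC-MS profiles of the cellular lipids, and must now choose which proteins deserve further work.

A cellular lipid profile records what an enzyme made from the substrates its host happened to offer. GH3-like enzymes activate free acids with ATP, and a capable catalyst may yield nothing detectable in E. coli, possibly because free fatty acid is scarce there. The choice should therefore rest on reactions in supplemented crude lysate.

Disperse the fatty acid by sonication with Triton X-100. Combine it with extract, lysine, 5–10 mM ATP and 10 mM MgCl₂ in 50 mM Tris at pH 8. Incubate for 30–60 minutes at 30°C, extract the lipids, and search for a neutral mass equal to the acid plus lysine minus 18.011. Accept products that are absent with empty vector and depend on ATP, magnesium and added acid.

Always run a plain acid, such as palmitate, in parallel with the hydroxy acid. The natural lipid is an unreliable guide to the best assay substrate, and its hydroxy acid may respond far more weakly. This guidance derives from one ornithine enzyme, so check each lysine candidate across several chain lengths.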